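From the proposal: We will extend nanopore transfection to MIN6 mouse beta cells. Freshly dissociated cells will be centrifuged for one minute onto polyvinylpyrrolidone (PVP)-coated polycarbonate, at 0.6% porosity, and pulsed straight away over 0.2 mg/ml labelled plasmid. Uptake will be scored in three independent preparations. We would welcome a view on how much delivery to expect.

Review: The schedule allows almost no time between placing the cells and needing them tightly seated. Whenever an interface must work as soon as it is formed, much can depend on how quickly its two sides adhere, since mechanical loading may leave gaps. In this design, gaps around the pore mouths would let current escape beneath the cells. I therefore suspect that uptake will be low, and that MIN6 could be wrongly written off as resistant to the technique.

My grounds come from a single related line, so this needs checking. In INS-1 cells, spinning does not compensate for the surface: bare, PVP-coated and even fibronectin-coated polycarbonate all deliver very little, whereas a thin alumina film works far better, probably because the cells seal to it sooner.

Please add a pilot comparing your membrane with one carrying about 12 nm of alumina, applied by atomic layer deposition at 90 °C. Use identical pulses and the intended delay, and read the label immediately. If MIN6 behaves like INS-1, alumina should give many more positive cells, and the project should then use it throughout.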